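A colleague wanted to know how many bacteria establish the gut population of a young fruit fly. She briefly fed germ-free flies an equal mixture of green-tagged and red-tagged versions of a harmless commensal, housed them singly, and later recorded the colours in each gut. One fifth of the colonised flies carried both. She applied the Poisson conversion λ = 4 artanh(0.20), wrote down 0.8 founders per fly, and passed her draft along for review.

The draft's figure should be treated as a lower bound. An equal mixture in the food does not show that both strains establish equally well, and the conversion depends on that. A weaker strain makes mixed guts uncommon, which resembles a narrow bottleneck. Mathematically, one fifth mixed is also what about 1.3 founders would give with a 20% minority share, or about 2.3 with a 10% share.

Her existing records can resolve this. For each feeding batch, she should count flies with green alone (G), red alone (R) and both (B). Among flies carrying red, the proportion without green estimates the Poisson chance of zero green founders. This yields λg = ln(1 + B/R), and the reverse argument yields λr = ln(1 + B/G). The revised draft should give λ = λg + λr alongside the green share, λg/λ, with intervals from resampling batches.

If either single-colour group is empty, she cannot set a finite upper limit. She should also state that the model assumes independent founders and no transfer between flies.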